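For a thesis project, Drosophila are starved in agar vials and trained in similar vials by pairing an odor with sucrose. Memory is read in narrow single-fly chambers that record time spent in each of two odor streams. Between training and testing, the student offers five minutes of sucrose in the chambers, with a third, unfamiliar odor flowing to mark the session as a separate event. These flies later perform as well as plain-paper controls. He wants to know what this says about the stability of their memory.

**1. What would be wrong with concluding that sugar cannot weaken this memory?**

That conclusion overlooks how the sugar was delivered. A novel odor presented with sucrose protects the original memory. The container matters too: sugar is effective in housing-type vials but can do nothing in maze tubes, and these chambers are unvalidated.

**2. How should he repeat the experiment?**

Three hours after training, he should give five minutes in housing-type agar vials lined with dried-sucrose paper, with no added odor. Parallel controls get plain paper. Both return to sugar-free agar until testing at six hours. He can score (time in rewarded odor − time in the other)/total time, average reciprocally trained sets, and compare at least ten replicates per condition. Controls must still remember, and ordinary food should cause no drop. Because the evidence comes from one laboratory, he should confirm the effect with his own readout.

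**3. Does having trained the flies in vials call for a different exposure container?**

No. Vials remain effective after vial training, so matching or differing from the training context is not what decides the outcome. Their critical feature is unknown, and any substitute needs checking against them.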